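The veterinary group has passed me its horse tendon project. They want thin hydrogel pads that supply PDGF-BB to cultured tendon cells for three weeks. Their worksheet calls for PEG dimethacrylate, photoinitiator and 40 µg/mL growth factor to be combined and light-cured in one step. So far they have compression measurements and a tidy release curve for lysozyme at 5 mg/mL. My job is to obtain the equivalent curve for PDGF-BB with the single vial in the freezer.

The essential step is to finish curing and washing the pads before any PDGF-BB touches them. Radicals seem to consume a limited quantity of protein. Concentrated lysozyme can spare that amount, whereas my growth factor might lose nearly everything, so their curve offers little comfort.

To hold this basic protein for longer, I will copolymerise 5% 3-sulfopropyl acrylate potassium salt (SPAK) into the blank pads. Five days of washing in warm PBS come next, followed by sterilising and rinsing three times. Loading takes 24 hours at 37 °C, using 0.5 mL of 2 µg/mL PDGF-BB per 100 µL of cast gel.

My denominator is the mass offered less whatever remains in the soak and rinses, allowing for losses in a gel-free vial. My numerator is the accumulated mass in successive complete medium changes. I can alter soak strength for dose and SPAK content for duration.

I am extrapolating from IL-4 in diacrylate gels in vitro, so I will start with a few pads and check late samples on tendon cells against matched fresh factor.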